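When deleting a mouse gene changes nothing, it is tempting to call the gene dispensable. But conditional knockouts carry inserted DNA that marks the gene for later removal, and in one Atf4 line this insertion already disrupts splicing. The controls lack the protein too. Any comparator that produces the treatment's outcome by itself can hide the treatment's effect.

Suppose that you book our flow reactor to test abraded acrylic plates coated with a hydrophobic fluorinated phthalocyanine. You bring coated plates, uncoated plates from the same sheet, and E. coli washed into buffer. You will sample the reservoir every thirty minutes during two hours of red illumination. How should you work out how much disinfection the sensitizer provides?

Your uncoated plates correspond to those control mice, and falling counts to the missing protein. Abraded acrylic can lower counts by about half without any sensitizer, probably because cells adhere. Using it as your zero would make the coating seem weaker than it is.

The comparison has a limit. The insertion handicaps both groups of mice, whereas your coating covers the surface responsible for the loss. A plate-free reservoir alone would therefore not tell you the coated plates' background.

That background can be almost nil, despite the coating's hydrophobicity, so deducting the bare loss discards real killing. Evidence is limited to one strain and coating, and we ask every user to measure their own. Book coated and uncoated plates in light and darkness, three runs each, at matched flow and temperature. Subtract each surface's dark log reduction from its lit one, then subtract the uncoated result from the coated. Report the uncoated loss separately.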